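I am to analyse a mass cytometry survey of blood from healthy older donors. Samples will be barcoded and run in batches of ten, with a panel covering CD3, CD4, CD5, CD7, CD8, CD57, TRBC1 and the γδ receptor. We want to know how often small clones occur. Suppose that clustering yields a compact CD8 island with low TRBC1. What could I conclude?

I would be inferring identity from a weak signal, having measured only one of two alternatives. Such a signal could mean a little of the measured form, or spurious staining of cells carrying the other. And if it helps define the group, the group will look uniform in it whatever the truth.

Here the unmeasured alternative is TRBC2, and the algorithm does the selecting. In fluorescence cytometry, TRBC1 alone commonly gives false dim subsets, including in benign samples. The mechanism is unknown, so I can only suspect that metal-tagged antibodies do likewise. If they do, I would overestimate how many donors carry clones.

The island would therefore be indeterminate. I couldn't call it a clone of uncertain significance, or rule one out. I'll exclude γδ cells, cluster without either isoform channel, and ask for TRBC2 in the same cocktail. With at least 200 events per population, I'll look for over 85% of one isoform, after verifying that cutoff on our own controls. A polyclonal island should split into both isoforms. If TRBC2 can't be added, I'll request receptor rearrangement testing on matching cells sorted from a spare aliquot.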